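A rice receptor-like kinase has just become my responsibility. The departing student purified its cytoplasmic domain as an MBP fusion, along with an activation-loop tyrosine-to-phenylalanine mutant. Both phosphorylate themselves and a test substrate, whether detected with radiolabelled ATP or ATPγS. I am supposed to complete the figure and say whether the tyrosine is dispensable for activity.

Normally I would compare the two lanes and declare the substitution harmless, but that assumes MBP treats both proteins alike. The same mutant might be almost inactive on GST even with a working wild type. Both detection methods used the same constructs, so their agreement cannot reassure me.

My priority is to make wild type, mutant and a kinase-dead control with both tags in parallel. I will also remove the tag from a portion of each, though differences acquired during expression may remain. At equal molarity, I will collect linear rates for self and substrate labelling, then calculate (mutant − dead) / (wild type − dead) per format.

I will write "tolerated" only if activity survives throughout. Disagreement beyond the variation among independent preparations means a construct-dependent effect, and I would then check aggregation, stability and loop phosphorylation. There is too little evidence to say how often this happens or which tag to believe. Dispensability in rice itself needs native-promoter complementation of a null line, compared with wild-type rescue at similar protein levels.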